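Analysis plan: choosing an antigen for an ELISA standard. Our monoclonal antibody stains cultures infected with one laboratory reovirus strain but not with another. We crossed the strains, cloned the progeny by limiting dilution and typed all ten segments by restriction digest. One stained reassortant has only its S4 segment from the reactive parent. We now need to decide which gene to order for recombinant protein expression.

The obvious move is to order S4. However, limiting dilution can seed several particles, and digests can miss a second parental version of another segment, even one abundant enough to show in Sanger traces. The clone may also carry mutations. Either could explain the staining.

We will therefore sequence all ten segments from the stained passage and both parental stocks, inspect raw traces for both alleles wherever the parents differ, and list new changes. We will then plaque-purify again, and genotype and stain several subclones. We will order S4 only if staining consistently follows it.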